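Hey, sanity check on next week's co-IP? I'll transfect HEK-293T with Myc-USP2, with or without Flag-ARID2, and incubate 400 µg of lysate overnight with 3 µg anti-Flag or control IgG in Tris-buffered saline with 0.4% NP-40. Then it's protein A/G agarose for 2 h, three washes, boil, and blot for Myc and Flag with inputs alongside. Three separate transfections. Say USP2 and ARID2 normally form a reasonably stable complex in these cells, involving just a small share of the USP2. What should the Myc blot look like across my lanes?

Mild-detergent co-IP works best on soluble complexes that survive dilution and washing. ARID2 is a large chromatin-associated protein, so some will remain in the pellet after extraction with 0.4% NP-40 at physiological salt. Nearly all of the complex would have to stay there to erase the signal, however, and overexpressed ARID2 in HEK-293T normally provides a usable soluble pool. The Flag input will show this.

The method also needs enough bound prey to stand above background. Only a small share of USP2 is involved, but 400 µg of lysate is roughly ten to twenty times a typical input load, and a reasonably stable complex should survive three washes. Antibody heavy chain near 50 kDa could obscure a short USP2 isoform, but full-length USP2a runs clear of it at about 70 kDa.

The Myc blot should show strong bands in all inputs and a distinct Myc-USP2 band in the anti-Flag precipitate from co-transfected cells, possibly fainter than the input. The IgG lanes and the anti-Flag lane without Flag-ARID2 should be blank or much weaker at that position. A modest band with this pattern across the three transfections is the expected positive result.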